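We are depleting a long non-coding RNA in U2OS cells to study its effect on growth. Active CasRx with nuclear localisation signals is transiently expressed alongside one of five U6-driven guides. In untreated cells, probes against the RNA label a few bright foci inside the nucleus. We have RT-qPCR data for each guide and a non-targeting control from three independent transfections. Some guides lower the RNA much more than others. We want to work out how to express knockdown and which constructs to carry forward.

A Cas13 knockdown measurement reflects only those encounters in which protein, guide and target occupy the same compartment. The appropriate design and analysis follow from this.

1. Cas13 needs a bound guide to recognise its target. Activity therefore depends on the amount of loaded protein near the RNA, which can differ greatly from the total protein in the cell.

2. U6 transcripts remain mostly nuclear. For a cytoplasmic target, this leaves Cas13 undersupplied, and adding an export tag to the protein is insufficient. That case calls for capped, exported guides from a U1 cassette, with adenosine at +1, the Sm site and stem-loop 4 removed, and the native downstream region and 3′ box retained.

3. Here the target lies in nuclear foci, and CasRx carries nuclear localisation signals. All three components are already together. The mismatch in step 2 is absent, so keep U6 and the present protein.

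4. The qPCR can therefore be read in the ordinary way. Each cycle approximately doubles the product, so starting abundance is proportional to 2^(−Ct). Correct for input in each sample by calculating ΔCt = Ct(target) − Ct(reference), using a stable reference transcript.

5. Remove effects shared by all transfections by calculating ΔΔCt = ΔCt(targeting guide) − ΔCt(non-targeting guide). The fraction remaining is 2^(−ΔΔCt), and knockdown is one minus that fraction. Check that both primer pairs amplify with close to full efficiency.

6. Calculate ΔΔCt separately for each transfection, then take its mean and spread before converting. Untransfected cells still contribute RNA, so confirm that delivery was similar across guides.

Differences among these guides can reasonably be attributed to ordinary causes such as spacer quality and target accessibility. Take the two strongest, most consistent guides into the growth assay in their existing vectors, and look for the same phenotype with both.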